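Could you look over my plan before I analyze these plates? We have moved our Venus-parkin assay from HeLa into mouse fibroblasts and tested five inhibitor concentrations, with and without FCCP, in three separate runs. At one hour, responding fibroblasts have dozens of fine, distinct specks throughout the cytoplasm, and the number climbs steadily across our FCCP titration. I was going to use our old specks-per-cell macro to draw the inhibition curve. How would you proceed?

Run your existing macro, holding its settings constant across treatments. Your fibroblasts make many resolvable specks whose number follows stimulus strength, so counting suits them. I would switch to total area and intensity relative to cytoplasm if they formed just one or two big clusters, since those can lose parkin without changing in number.

Average the counts by well, scale each run between its unstimulated and FCCP-only controls, and plot against inhibitor concentration. Show all three runs, flag doses that cause cell loss, and describe the curve as inhibition at one hour.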